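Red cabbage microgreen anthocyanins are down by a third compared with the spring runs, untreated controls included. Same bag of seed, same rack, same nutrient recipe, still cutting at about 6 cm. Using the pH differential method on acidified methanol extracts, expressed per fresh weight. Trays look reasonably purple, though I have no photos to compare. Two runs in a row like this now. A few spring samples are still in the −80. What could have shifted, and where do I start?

My best bet is a warmer room than in spring, since warmth, especially at night, suppresses anthocyanin. Seedlings also reach 6 cm sooner, so check whether your days to harvest have fallen.

Start by extracting spring and current tissue side by side with fresh buffers, drying a portion of each for dry matter. If the spring samples now read low too, suspect the assay. If they match their old values, the plants have changed.

The candidates, in order, are these:

- The rack is warmer. Log temperature at tray height, day and night, and try a tray somewhere 4 to 5 °C cooler under matching light.
- The tissue is wetter. If the gap vanishes per dry weight, report it that way and standardise the time from watering to cutting.
- The light has changed. Check the timer, shelf height and canopy intensity, and replace failing lamps.
- The assay has drifted. Confirm pH 1.0 and 4.5 after adding extract, keep extract to no more than a fifth of the volume, and spin out any haze.

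If none of that explains it, compare your seed with a new lot, as an opened bag can lose vigour. Save some spring material, and freeze aliquots of a large pooled powder to run with every assay. Your treatment comparisons should still be usable against each run's own controls.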